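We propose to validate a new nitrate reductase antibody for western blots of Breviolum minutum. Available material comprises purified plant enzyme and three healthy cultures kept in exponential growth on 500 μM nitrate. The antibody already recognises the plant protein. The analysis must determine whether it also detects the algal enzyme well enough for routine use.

Breviolum accumulates abundant nitrate reductase when nitrate follows starvation, but often shows none during steady growth on it. Blank lanes from our stocks would therefore neither discredit the antibody nor exclude nitrate assimilation.

We will instead withhold nitrogen from each culture for four days, restore 500 μM nitrate in the light without ammonium, and promptly extract samples taken at zero, three and six hours. A pilot will check these provisional timings. Acceptance requires a band near 110 kDa that rises reproducibly relative to cytochrome f and disappears with peptide competition.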